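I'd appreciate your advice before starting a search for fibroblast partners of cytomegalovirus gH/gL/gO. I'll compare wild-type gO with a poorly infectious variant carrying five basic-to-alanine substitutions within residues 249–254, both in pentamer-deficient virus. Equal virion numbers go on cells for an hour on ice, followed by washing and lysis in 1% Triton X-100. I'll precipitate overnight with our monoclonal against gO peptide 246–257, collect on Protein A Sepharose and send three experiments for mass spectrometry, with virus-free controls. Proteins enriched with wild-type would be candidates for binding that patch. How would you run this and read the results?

The path to a mass spectrometry signal begins with gO on the virion. Equal particle numbers need not carry equal amounts of trimer, and unbound particles leave in the washes, so gO should be measured in both the inoculum and the lysate. Triton then releases the trimer with whichever partners survive extraction and an overnight incubation. Weak contacts may be lost, and new ones can form in the lysate.

The decisive loss comes at capture. The antibody was raised against residues 246–257, and the variant changes five of those twelve residues, removing their charges. Binding to the variant will very probably be abolished or greatly reduced. Mutant trimer and all its partners will then stay in the discarded supernatant. Even a protein binding elsewhere on gO, as PDGFRα may well continue to do, would appear specific to wild-type. Virus-free controls cannot reveal this, and normalising to almost no recovered bait cannot repair it.

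Wild-type capture is also selective. A partner sitting on residues 249–254 would probably cover the epitope, so that complex either escapes capture or loses its partner to the antibody. The beads therefore favour trimers whose patch is unoccupied. As planned, the enriched list would mainly contain the trimer and proteins bound elsewhere, while the desired partners could be missing.

The capture reagent should be changed before running the screen. A suitable choice is an anti-gH antibody that does not block receptor binding, or an identical tag on both viruses, placed away from the patch and shown to preserve infectivity. Comparable gO recovery should be confirmed in input, unbound and eluted fractions, using shared peptides or an antibody to another region. Partners can then be normalised to recovered gO, with mild crosslinking before lysis if needed. Proteins still depleted with the variant are candidates for patch-dependent binding, to be confirmed by direct binding assays. Heparan sulfate, a plausible ligand for a basic patch, needs a separate test because protein identification would not detect it directly.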